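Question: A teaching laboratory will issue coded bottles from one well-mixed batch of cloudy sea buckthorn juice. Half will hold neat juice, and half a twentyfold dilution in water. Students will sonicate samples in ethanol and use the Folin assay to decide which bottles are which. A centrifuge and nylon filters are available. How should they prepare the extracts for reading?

Model answer: Solids must be discarded before a judgement is made about whole bottles. That can mislead when the discarded part holds enough target to change the conclusion, as when analysing only a protein complex's main gradient peak misses a heavily labelled fragment that has come loose. Clearing juice extracts before the Folin reaction can cost about a third of the signal, probably because reactive compounds leave with the particles.

These bottles, however, differ twentyfold. Even if the neat juice lost a third and the diluted juice nothing, they would still differ about thirteenfold. Students should therefore clarify as usual: spin at low speed, filter, react and read at 760 nm, assigning the high readings to neat juice.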